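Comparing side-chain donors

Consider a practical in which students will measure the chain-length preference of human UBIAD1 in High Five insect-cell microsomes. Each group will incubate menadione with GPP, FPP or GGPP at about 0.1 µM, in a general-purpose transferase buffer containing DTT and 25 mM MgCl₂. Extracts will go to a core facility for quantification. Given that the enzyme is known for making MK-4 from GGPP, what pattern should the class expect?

The telling detail is the 25 mM magnesium. In such microsomes it depresses MK-4 formation and boosts both shorter donors, so GGPP should look poorer than it would without supplementation. Outcomes vary by laboratory, however: purified, yeast-expressed UBIAD1 supplied with 10 µM GGPP is activated by magnesium and has a lower pH optimum. The class should therefore test its own material at pH 7.0 and 8.5. Begin GGPP without added MgCl₂, take each donor through 0, 0.1, 1, 10 and 30 mM, and report preference together with magnesium concentration.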